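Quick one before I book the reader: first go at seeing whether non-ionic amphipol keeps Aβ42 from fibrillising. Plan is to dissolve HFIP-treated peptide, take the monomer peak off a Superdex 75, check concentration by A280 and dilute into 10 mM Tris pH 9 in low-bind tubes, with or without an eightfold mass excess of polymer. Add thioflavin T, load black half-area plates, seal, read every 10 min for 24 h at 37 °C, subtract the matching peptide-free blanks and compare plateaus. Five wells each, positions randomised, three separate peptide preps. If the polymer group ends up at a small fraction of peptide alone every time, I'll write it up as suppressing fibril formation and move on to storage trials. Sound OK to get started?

Thioflavin T brightens when binding stops its two ring systems from twisting, so the plateau tells us how much dye is held on suitable sites. It tracks fibril mass only if the dye is equally available, and the sites equally accessible, in both groups. We need to know whether the polymer changes either.

Some concerns fall away quickly. Taking the monomer peak limits stray seeds, and sealing limits evaporation. At pH 9, aggregation may be slower and the dye is less stable, particularly when warm. However, both groups share that buffer, and a clear rise with peptide alone would show that the assay works. Any fluorescence from dye bound to the polymer itself should largely come out with your matching blanks.

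What those blanks cannot show is signal being lost from fibrils, because they contain none. An amphipol is built to coat hydrophobic protein surfaces, and at an eightfold mass excess there is plenty to cover fibrils and block the dye's binding grooves. Its particles could also take up dye and leave less available. Being non-ionic removes electrostatic attraction to the positively charged dye, but leaves both hydrophobic routes open. So if the polymer prevented no fibrils at all, we could still see a small plateau in every well of every preparation. You would then risk starting storage trials with peptide that had already aggregated.

I would start the run, with two additions before claiming suppression. First, split some preformed fibrils, add polymer at the same ratio or buffer alone, and read them with dye immediately and over the same period. A prompt drop would point to interference, although a slow one could also mean disassembly. Second, examine endpoint samples from both groups by negative-stain electron microscopy, since fibrils grown with polymer might bind dye poorly even if preformed ones stay bright. Preserved control fluorescence and scarce fibrils would support your claim. I am confident fluorescence alone cannot settle this, though the polymer may well work.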